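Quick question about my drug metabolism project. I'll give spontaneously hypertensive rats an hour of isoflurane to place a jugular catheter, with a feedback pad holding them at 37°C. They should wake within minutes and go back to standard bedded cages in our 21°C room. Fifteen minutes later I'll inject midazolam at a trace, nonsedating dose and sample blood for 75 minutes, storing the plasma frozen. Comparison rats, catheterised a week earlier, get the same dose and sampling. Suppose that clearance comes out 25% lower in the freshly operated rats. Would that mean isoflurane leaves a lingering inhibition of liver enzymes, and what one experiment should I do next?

Midazolam clearance reports enzyme activity only when the groups are otherwise alike in temperature, liver perfusion and protein binding. Rats catheterised a week earlier should be physiologically settled. Rats fifteen minutes out of anaesthesia may be awake without having reached that state.

Some explanations are weak. A trace dose should neither saturate metabolism nor sedate, and frozen storage affects both groups equally. Isoflurane is barely metabolised and is exhaled rapidly, making sustained inhibition an unconvincing first choice. Inflammatory suppression of cytochrome P450 expression generally takes hours, longer than most of this window. Liver blood flow matters more, because rats extract intravenous midazolam efficiently, so a fall in clearance need not involve the enzymes at all.

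Temperature could affect both flow and metabolism. The pad guarantees 37°C only while the rat lies on it. The animal then enters a 21°C room, well below thermoneutrality, with thermoregulation that may recover more slowly than consciousness. Bedding helps but supplies no heat, and spontaneously hypertensive rats have atypical autonomic and thermal responses, so prompt recovery cannot be assumed. At roughly 10% less clearance per degree, a fall of two or three degrees would account for the result. The sampling period, 15 to 90 minutes after anaesthesia, could coincide with that fall, while the comparison rats would escape it.

Assaying microsomes at 37°C would remove temperature, perfusion and any residual anaesthetic together, leaving a negative result unexplained. Controlling temperature in the living animal is more discriminating. Restored clearance would implicate cooling, whereas a persisting deficit would still leave perfusion and surgery as possible causes.

No, the result would not establish enzyme inhibition. Cooling after the pad is removed is the leading risk, plausible but unproven. Repeat the comparison with freshly operated rats randomised to standard cages or to warming that holds core temperature at the week-recovered rats' level through the last sample, recording core temperature in all three groups. The forecast, held with moderate confidence, is that warming will remove most of the gap.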